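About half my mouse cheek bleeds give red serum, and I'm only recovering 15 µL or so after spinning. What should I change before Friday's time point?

The likeliest cause of both problems is a slow bleed, because squeezing and scraping blood off the fur ruptures red cells and yields little. Use a fresh lancet for each mouse, usually 4 mm for young adults or 5 mm for larger animals. Scruff firmly without restricting breathing, puncture just behind the jawbone, and let the drops fall freely into the tube. Warming the cage on a low heat pad for five to ten minutes helps the flow. Keep the cheek and tube dry, since alcohol and water both lyse cells.

Aim for about 100 µL of blood, which should give 35 to 50 µL of serum, and mark that level on your tubes beforehand. A common ceiling is 10% of blood volume every two weeks, roughly 140 µL for a 20 g mouse, so check your protocol and count recent bleeds. Stop the flow with gentle gauze pressure.

Next, look at handling. Let the blood clot undisturbed for 30 to 60 minutes at room temperature, then spin at 2,000 g for ten minutes. Avoid shaking, pipetting or freezing whole blood. Small serum separator tubes are the most useful purchase, because the gel lets you take nearly all the serum cleanly. With plain tubes, use narrow 0.5 mL ones and respin the clot to recover a little more.

To tell the causes apart before Friday, respin a red sample that hasn't been frozen. If it clears and leaves a pellet, you are carrying over cells when pipetting. If it stays red, it is hemolysis. On the day, note which bleeds were slow, since redness confined to those points to collection.

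If flow is still poor, ask your veterinary staff to watch a bleed or show you saphenous sampling, provided your protocol covers it. Keep the samples you already have, because mild hemolysis is usually tolerable in antibody ELISAs, and 5 µL makes 500 µL at 1:100.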